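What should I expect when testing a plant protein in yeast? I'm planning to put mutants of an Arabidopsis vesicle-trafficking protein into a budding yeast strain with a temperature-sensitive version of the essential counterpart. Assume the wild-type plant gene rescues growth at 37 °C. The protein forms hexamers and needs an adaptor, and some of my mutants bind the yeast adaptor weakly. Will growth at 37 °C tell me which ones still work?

Above all, score the mutants you care about in a host that lacks the yeast protein. Heat can inactivate a protein without removing it, and your screen risks errors in both directions.

Good growth may flatter a mutant. With self-assembling proteins, the resident copy can hide defects, apparently through mixed assemblies. This happens with the E. coli sliding clamp, and your hexamer makes it worth checking.

Poor growth may undersell a weak binder. Such mutants can go from weak to good growth in a depleted host, though the evidence is thin and concerns a strongly expressed, truncated eRF3 in yeast. Leftover protein might compete for the partner, or the mutant might be heat-sensitive. Different labs get different results, so find out what yours do:

1. Use the temperature-sensitive strain as a first screen. Take forward both the good growers and the weak binders that struggle.
2. Try plasmid shuffling first. Cover a chromosomal deletion with the yeast gene on a URA3 plasmid, introduce your mutant with another marker, and select on 5-FOA for loss of the covering plasmid. Alternatively, deplete the yeast protein using a tet-OFF promoter, working out the doxycycline dose for your gene.
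3. Run a blot to establish that the yeast protein is gone under the conditions you will score.
4. Spot both hosts at 37 °C. Include the wild-type plant gene, empty vector and a partly defective mutant with normal adaptor binding. When shuffling, spot directly on 5-FOA, since nonfunctional constructs will leave no strain to recover.
5. Plate the deletion or depletion host at 30 °C as well.
6. If only the weak binders improve at 37 °C, add back the temperature-sensitive protein to test for competition.

A mutant that recovers only at 30 °C should be reported as heat-sensitive. If both hosts give the same answer, keep it. If a mutant does better or worse at 37 °C without the yeast protein, report that result.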